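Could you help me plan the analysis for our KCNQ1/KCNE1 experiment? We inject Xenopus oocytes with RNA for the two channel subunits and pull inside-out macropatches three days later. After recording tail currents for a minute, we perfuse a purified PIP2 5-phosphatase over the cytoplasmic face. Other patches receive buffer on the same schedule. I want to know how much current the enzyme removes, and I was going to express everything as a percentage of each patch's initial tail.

Keep the initial tail as your reference, and use this plan.

1. Measure leak-corrected peak tails with the same voltage protocol throughout.
2. For every patch, divide the tail at a fixed time after the solution change by the average just before it.
3. Treat buffer patches identically, because this channel runs down after excision.
4. Report enzyme-dependent loss as 1 − (mean enzyme ratio / mean buffer ratio), with a confidence interval.

I would hesitate if the cells had been expressing a recruitable phosphatase. Such enzymes work even before rapamycin, and Pseudojanin plus its anchor can take away nearly all KCNQ1/KCNE1 current ahead of the first sweep. Not every lab finds this, so if you ever adopt that system, check uninduced current density against dead enzyme controls before using ratios.

Your enzyme arrives through the perfusion line after the baseline has been recorded. It cannot have lowered that baseline, so the ordinary comparison captures its effect from the start.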